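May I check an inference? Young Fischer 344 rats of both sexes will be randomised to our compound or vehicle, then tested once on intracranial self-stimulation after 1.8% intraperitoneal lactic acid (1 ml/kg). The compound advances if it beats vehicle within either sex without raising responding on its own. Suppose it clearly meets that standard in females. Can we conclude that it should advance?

You're giving one stimulus to groups that may feel it unequally, which can make a treatment look better in the less affected group. Fischer females can indeed need just 1.8% for depression that takes 5.4% in males, and the higher strength may suppress them for two weeks or more. The cause is unknown and reports are mixed, so anyone ranking the sexes should check, calibrate each and confirm recovery.

But that distortion needs a comparison across sexes, and your decision contains none. Treated and control females face the same tolerable challenge, once. However differently males respond, that cannot create a gap between two randomised groups of females.

So yes. Keep 1.8% throughout, compare compound with vehicle within sex, and advance it on that result, reporting activity in females against 1.8% acid.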